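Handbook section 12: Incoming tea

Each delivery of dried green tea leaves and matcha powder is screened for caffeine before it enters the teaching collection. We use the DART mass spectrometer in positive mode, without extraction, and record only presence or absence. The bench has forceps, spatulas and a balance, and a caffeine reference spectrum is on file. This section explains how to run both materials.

Enclose both in paper. Powder obviously blows about, but bare leaves in forceps can also scorch and shed into the inlet, contaminating later runs.

1. Wearing gloves to avoid skin residues, fold a 7 cm qualitative cellulose filter disc (80 g/m²) in half twice. This cone retains solids while passing desorbed compounds.
2. Load its tip with 10 mg of leaf or 20 mg of matcha. Clamp it shut without glue or staples, keeping foreign materials out.
3. Set a 3 cm source-to-inlet gap. Fix the tip on the gas axis, holder outside the stream, using a height stop for repeatable exposure.
4. Run for 30 seconds with helium at 3 L/min. Start leaves at 350 °C and grid 50 V, and powder at 200 °C and 350 V. Exceeding 400 °C or one minute risks charring.
5. Tune height and temperature until triplicates exceed a signal-to-noise ratio of 3, because paper often weakens peaks.
6. Run empty cones at each setting and after strong samples to reveal background and carryover. Evidence for cleanliness is mostly visual, so inspect your own inlet too.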